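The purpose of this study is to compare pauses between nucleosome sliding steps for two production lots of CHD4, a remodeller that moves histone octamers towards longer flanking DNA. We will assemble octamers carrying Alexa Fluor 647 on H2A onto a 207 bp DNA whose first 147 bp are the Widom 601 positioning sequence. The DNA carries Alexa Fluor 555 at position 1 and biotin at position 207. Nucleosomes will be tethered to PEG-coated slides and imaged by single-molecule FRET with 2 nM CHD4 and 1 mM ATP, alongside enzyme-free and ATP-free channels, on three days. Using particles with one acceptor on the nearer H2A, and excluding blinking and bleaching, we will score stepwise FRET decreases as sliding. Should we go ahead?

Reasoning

The camera records donor and acceptor brightness, so what could lower FRET apart from sliding? Acceptor bleaching or blinking could, but both are excluded. Spontaneous unwrapping of the DNA end could too, although it is generally brief and reversible and would appear without enzyme. Distortion caused simply by CHD4 binding would appear without ATP. Some ATP-dependent unwrapping might remain, but it would be unlikely to mimic a sustained staircase of decreases.

Would real sliding actually lower the signal? The octamer starts on positions 1 to 147, with no flank at the donor end and 60 bp at the other. CHD4 should therefore move it towards position 207, pushing the labelled end out of the nucleosome. That end starts near the acceptor on the nearer H2A, and each emerging base pair adds 0.34 nm of DNA. Five to ten base pairs add roughly 2 to 3 nm, which is substantial against a Förster radius of about 5 nm. Helical rotation may make the drops unequal, but the early steps should be visible and predominantly downward.

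Could the tether create pauses? The octamer does travel towards the biotin, so I wonder about crowding at the surface. However, after 20 bp of movement, when FRET is already becoming too low to follow, 40 bp of flank remain. Obstruction should matter mostly beyond the useful range, and both lots face the same geometry.

Do the pauses then say something about the lots? At 2 nM, a pause may include waiting for enzyme to bind, so a lot with less active protein could pause longer. That would still be a real difference between preparations used at the same nominal concentration. ATP at 1 mM will hardly be depleted by so little enzyme, and three days allow a lot difference to be judged against daily variation.

I am fairly confident that the stepwise decreases will report sliding and that their timing will give a fair comparison. Go ahead as planned.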